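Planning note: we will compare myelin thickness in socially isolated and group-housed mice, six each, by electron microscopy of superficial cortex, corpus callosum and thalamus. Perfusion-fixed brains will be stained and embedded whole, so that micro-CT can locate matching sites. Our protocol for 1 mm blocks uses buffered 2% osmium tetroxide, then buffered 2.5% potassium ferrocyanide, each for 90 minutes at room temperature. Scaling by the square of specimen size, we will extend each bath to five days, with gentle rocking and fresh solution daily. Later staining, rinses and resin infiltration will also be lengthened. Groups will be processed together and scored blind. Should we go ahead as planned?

Five days is eighty times 90 minutes, corresponding to a specimen about 9 mm across, so the diffusion arithmetic suits a mouse brain. Rocking and daily replacement limit bath depletion, and the later steps are also being lengthened.

However, reaction rates do not slow to match specimen size. Superficial cortex meets osmium within the first hour or so and then spends five days in a replenished oxidant at room temperature, while the thalamus receives a later, shorter exposure. Osmium initially stabilizes membranes, but prolonged treatment can cleave proteins and allow them to leach out. The outer tissue could therefore lose cytoplasm and develop distorted sheaths before the centre is adequately stained.

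The second bath also changes character. In a small block, ferrocyanide reacts briefly with osmium carried over in the tissue. Over five days, daily changes remove soluble osmium, so the surface and core experience different chemistry, potentially producing uneven membrane contrast. Weakened tissue must then survive long rinses and dehydration, with a risk of cracking. How severe these effects would be cannot be calculated from the small-block protocol.

Joint processing and blind scoring protect against batch and observer bias, but cannot restore damaged myelin. Split lamellae or indistinct edges could obscure a modest housing effect, and depth-dependent damage could make it appear regional. Micro-CT would reveal an unstained core or large cracks, but not ultrastructural extraction, and only after all twelve brains were irreversibly embedded.

The risk of overprocessing the cortex is too substantial to proceed as planned. First process spare brains, comparing the proposed schedule with one using baths at 4 °C, since cooling generally slows degradation more than diffusion. Commit the experimental brains only when electron microscopy shows retained cytoplasm and compact, well-stained myelin at all three sites.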